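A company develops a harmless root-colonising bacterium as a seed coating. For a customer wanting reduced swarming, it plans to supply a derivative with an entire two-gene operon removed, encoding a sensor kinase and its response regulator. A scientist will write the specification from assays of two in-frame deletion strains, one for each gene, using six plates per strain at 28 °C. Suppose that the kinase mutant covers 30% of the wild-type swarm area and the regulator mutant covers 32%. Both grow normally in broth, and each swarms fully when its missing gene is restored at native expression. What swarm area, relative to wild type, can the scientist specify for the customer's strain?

The agreement between 30% and 32% invites the reading that both deletions break one linear pathway, so removing both genes should give the same result. The supporting work is sound. In-frame deletions and full complementation make polarity and secondary mutations unlikely, normal broth growth argues against general sickness, and six plates should comfortably resolve a defect this large.

However, each tested strain retains a protein that the customer's strain will lack. Without its kinase, the regulator may be phosphorylated by acetyl phosphate or another kinase, and since many sensors are also phosphatases, it may become more active. It may also act while unphosphorylated. Without its regulator, the kinase may pass phosphate to another regulator. In either mutant, then, the remaining partner could be what suppresses swarming. Complementation would not reveal this, because restoring the pair cures both a missing function and the misbehaviour of an unpartnered protein.

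How much does that matter here? Had only the kinase mutant been defective, it would be a leading explanation. The regulator mutant's matching defect makes simple loss of pathway output the most economical account, since the rival needs two separate effects of similar size. Still, swarm area is a coarse readout in which different defects can look alike, and if the rival is right the operon deletion could swarm almost normally. A specification is a promise about that very property, and the company must construct the strain to supply it anyway.

No figure should be specified from these two mutants. Build the operon deletion and write the specification from its own swarm area against wild type, using the same six-plate assay at 28 °C. About 30% is the likeliest outcome, but it remains a forecast, with a modest, real risk that removing both partners restores swarming.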